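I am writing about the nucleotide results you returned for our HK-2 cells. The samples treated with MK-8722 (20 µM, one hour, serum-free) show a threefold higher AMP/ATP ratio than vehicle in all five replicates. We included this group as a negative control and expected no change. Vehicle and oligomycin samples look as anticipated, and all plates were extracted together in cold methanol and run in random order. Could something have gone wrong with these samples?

The increase is probably real and caused by the dose. Five consistent replicates, shared extraction and well-behaved controls argue against a processing fault. MK-8722 activates AMPK directly at about 1 µM or less, but at several micromolar it can also impair mitochondrial respiration and raise AMP, even in cells that look healthy. The threshold in HK-2 cells is uncertain, but 20 µM without serum is probably well above it.

1. Ask us to review the individual nucleotide peaks. Higher ADP with lower ATP supports energy stress, whereas an isolated AMP rise could reflect interference, testable by spiking compound into vehicle extract.
2. Repeat at 0.1, 1, 3 and 20 µM with parallel phospho-ACC and phospho-AMPK (Thr172) blots, checking for precipitate and cell detachment.
3. Use the lowest dose giving strong ACC phosphorylation with Thr172 and AMP/ATP near baseline, probably around 1 µM, as your negative control.

If low doses also raise the ratio, try a fresh lot or another direct activator, such as 991, titrated the same way.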